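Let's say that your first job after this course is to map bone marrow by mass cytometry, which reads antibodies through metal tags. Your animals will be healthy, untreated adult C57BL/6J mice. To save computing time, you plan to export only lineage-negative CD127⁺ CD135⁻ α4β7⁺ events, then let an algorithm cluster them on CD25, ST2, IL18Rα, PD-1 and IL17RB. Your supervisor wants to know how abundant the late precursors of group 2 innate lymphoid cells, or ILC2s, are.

Now, an algorithm can only cluster the cells you hand it. In resting adult C57BL/6J marrow, late ILC2 precursors display little α4β7, and a positive gate in fluorescence cytometry undercounts them. Metal tags put no extra integrin on a cell, so your export filter runs the same risk. You could still get a tidy cluster, with nothing to tell you that members are missing. I can't give you a percentage for the loss, because there is no established figure.

So export all live, single, lineage-negative CD127⁺ CD135⁻ events. Set ILC2s aside by ST2. Why not CD25? By flow, it overlooks around five percent of the ST2⁺ ILC2s in this marrow. Then find the ST2⁻ IL18Rα⁺ cells that are PD-1⁻ IL17RB⁺. Those are your working late precursors.

If you still want the shortcut, test it on a few mice. Set background by omitting one antibody at a time, and make sure the uncommitted PD-1⁺ IL17RB⁻ progenitors give a strong α4β7 signal, fixing the stain otherwise. Count with and without your filter. Unless it loses few, cluster the wider export.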